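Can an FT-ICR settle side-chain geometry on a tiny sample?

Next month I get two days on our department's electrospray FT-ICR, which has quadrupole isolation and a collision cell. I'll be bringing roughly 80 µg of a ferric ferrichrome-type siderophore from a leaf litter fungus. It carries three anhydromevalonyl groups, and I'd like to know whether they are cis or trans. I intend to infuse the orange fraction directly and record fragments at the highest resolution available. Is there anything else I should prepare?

Prepare the iron-free compound, and bring desferrirubin and desferrirhodin. Their iron complexes don't appear to show the diagnostic difference, and extra resolution is unlikely to change that. Without iron, trans desferrirubin expels an internal hydroxyornithine with all three acyl groups retained, whereas cis desferrirhodin mostly drops one to three acyl groups.

That contrast is known from one instrument, where trans epichloënin A also fits. It is reasonable to look for it on your FT-ICR, and the standards will tell you whether it carries over.

1. Warm some of the aqueous complex with 8-hydroxyquinoline for 30 minutes at 60 °C. Extract with chloroform five times and clean up the aqueous phase by C18 HPLC. Recovery is uncertain, so see what you get back before using more.

2. If the ferrichrome classification is in doubt, keep a portion at pH 12 for an hour at room temperature, then overnight at 4 °C. Survival argues against an ester-linked siderophore, which might also lose hydroxyornithine.

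3. Isolate [M+H]⁺ with a 1.5 m/z window and aim for 100,000 resolving power. The pattern isn't established for doubly charged or negative ions.

4. Vary the collision energy. The known recipe averages ion-trap CID at 35% relative energy with HCD across 5–75%. Those percentages won't translate directly into your cell's voltages, so choose a range using the standards, then run all three samples identically.

5. Subtract each fragment mass from the precursor mass. A strong 130.074 Da loss points to trans, but 130.063 Da is just acyl plus water. A sparse ladder of 112.052 Da losses with little hydroxyornithine loss suggests cis. Trans compounds lose acyl groups too.

A match cannot prove that every chain has the same geometry, and the behaviour of other cis or mixed compounds is unsettled. If your standards separate clearly and the unknown follows one, report that geometry provisionally. If not, leave it unassigned and collect about a milligram for NMR.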